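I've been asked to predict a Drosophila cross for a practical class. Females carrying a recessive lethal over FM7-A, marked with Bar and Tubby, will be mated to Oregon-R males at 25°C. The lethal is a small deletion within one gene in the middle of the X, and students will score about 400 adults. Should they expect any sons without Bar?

I'm assuming that a stock tool brings nothing into the cross beyond its label. Old stocks can carry passengers whose effects get credited to the experiment, much as unnoticed Mycoplasma can produce sharp RNA fragments in drug-treated cells that look like the cells' own work.

FM7-A does have one. It is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth chromosome. Balancer males need that piece, so they can't be homozygous for another fourth, and ratios can shift. Non-balancer sons can inherit it too, and it could rescue a lethal in the tip.

But rescue requires a copy of the damaged gene, and mine lies mid-X. Sons with the deletion will die whichever fourth they receive. I'll use the cross as planned and predict no non-Bar sons, apart from rare nondisjunction exceptions.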